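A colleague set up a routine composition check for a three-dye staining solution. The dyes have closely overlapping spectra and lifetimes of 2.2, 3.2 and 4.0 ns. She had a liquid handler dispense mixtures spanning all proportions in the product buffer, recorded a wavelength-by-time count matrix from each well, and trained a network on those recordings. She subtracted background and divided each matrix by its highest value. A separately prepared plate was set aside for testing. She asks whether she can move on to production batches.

Score the network on the reserved plate, and proceed if its errors meet the product tolerance. That plate contains real, independently prepared mixtures, so it tests the job the network will actually do. Report the error for each dye, including wells where that dye is a minor ingredient.

Overlapping spectra with distinct lifetimes do call for care when training examples are made by adding pure references together. A network can then learn fine spectral details of the sums that physical mixtures don't share, while appearing excellent on further sums. In that setting, it makes sense to remove dim channels and bring each remaining decay to a common height.

Her training matrices, however, were recorded from dispensed mixtures. Whatever mixing does to the spectra is already in the examples, paired with the correct labels. There is no gap between summed and measured data to correct, and the spectral detail may well be useful. Her single scale factor can stay. Production samples should use the same buffer, instrument settings and preprocessing, with a known control in each run.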